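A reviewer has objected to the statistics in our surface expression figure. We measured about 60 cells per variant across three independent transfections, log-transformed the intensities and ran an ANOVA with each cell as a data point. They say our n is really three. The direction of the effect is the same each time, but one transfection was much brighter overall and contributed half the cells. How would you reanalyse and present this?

The reviewer is right: cells from one transfection aren't independent replicates, so your n is three. I'd keep the log transformation, average the log intensities for each variant within each transfection, and analyse those means with transfection as a blocking factor.

- Fit variant and transfection without an interaction. In Prism, this is a repeated-measures one-way ANOVA with each transfection as a row. With only two constructs, it reduces to a paired t-test.
- Compare each variant with wild type using Dunnett's test, then back-transform the differences to give fold changes with 95% confidence intervals.
- Keep the bright transfection, provided it wasn't saturated. Blocking on the log scale absorbs an overall brightness difference, and using means stops its extra cells from dominating.
- Avoid setting wild type to 100% in each experiment and running an ordinary ANOVA, since that leaves the control with no variance.

A mixed model is a reasonable alternative, particularly if some variants are missing from some runs. Include random effects for both transfection and variant within transfection, or you can recreate the original problem. With three complete runs, I'd choose the simpler analysis.

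For the figure, use a SuperPlot: faint individual cells coloured by transfection on a log axis, with the three means overlaid and connected across variants. This makes the consistent direction visible. Give the cell counts per transfection in the legend.

Your response could read: "We agree and have reanalysed the data using independent transfections as the experimental unit (n = 3). Mean log intensities were compared by ANOVA with transfection as a blocking factor, followed by Dunnett's test."

The p-values will probably rise, although a consistent effect may well hold up. If a central claim becomes uncertain, add a fixed number of transfections, say three, and disclose that they were added in revision. About 20 cells per variant each time is enough, since more transfections will help far more than more cells.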